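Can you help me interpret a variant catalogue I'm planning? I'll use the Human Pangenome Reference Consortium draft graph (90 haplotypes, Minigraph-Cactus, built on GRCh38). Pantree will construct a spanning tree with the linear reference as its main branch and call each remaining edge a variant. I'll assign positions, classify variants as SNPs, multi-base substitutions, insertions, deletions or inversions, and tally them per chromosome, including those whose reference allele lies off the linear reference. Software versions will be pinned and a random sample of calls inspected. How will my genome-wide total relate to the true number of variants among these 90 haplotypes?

Pantree counts the edges left over from its spanning tree, so it can only catalogue variation that reached the graph. Does starting from GRCh38 keep much out? Ordinary insertions are added from the other haplotypes, and your off-reference category captures variants within them. However, Minigraph-Cactus drops contigs it cannot assign to a chromosome and clips long unaligned stretches from the standard graph. Those losses concentrate in centromeric satellites, other large repeat arrays and acrocentric short arms, where GRCh38 is incomplete and alignment is difficult.

These regions make up roughly 5 to 10% of the genome and are unusually variable, so their share of variants could be larger. Inspecting sampled calls cannot reveal the loss, because missing sequence produces no calls. Report retained sequence beside each chromosome's tally. A CHM13-based graph would show some of the reference effect, although satellites remain hard to align there too.

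Your total will therefore undercount the variation among these haplotypes, unevenly across chromosomes. Present it as the number of variants in the graph's retained, alignable sequence.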